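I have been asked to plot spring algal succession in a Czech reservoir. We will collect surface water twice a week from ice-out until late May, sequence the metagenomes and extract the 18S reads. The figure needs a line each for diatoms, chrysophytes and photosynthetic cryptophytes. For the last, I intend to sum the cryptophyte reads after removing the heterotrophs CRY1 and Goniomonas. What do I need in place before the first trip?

I need bottles for microscopy, since that subtraction won't establish that the remainder is algae. In Římov Reservoir, cells that bind a cryptophyte probe but show no plastid abound in spring, and few of those at the surface before the bloom are CRY1. Most cryptophyte reads nevertheless carry names such as Cryptomonas. The cells might be relatives of the algae whose reads pass my filter, or other flagellates that pick up the probe.

So every DNA sample gets a companion aliquot in Lugol's solution, stored dark. I'll settle these, count and measure the plastid-bearing cryptophytes, and multiply cell concentration by mean cell volume to get biovolume.

On eight dates running from before the bloom to after it, I'll compare counts with filtered reads. Both must be shares of the same taxa and size range, because a read share also moves when other eukaryotes do.

If they rise and fall together, I'll plot the reads as relative abundance and keep up occasional counts. Otherwise, the photosynthetic cryptophyte line in my figure will be counted biovolume.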